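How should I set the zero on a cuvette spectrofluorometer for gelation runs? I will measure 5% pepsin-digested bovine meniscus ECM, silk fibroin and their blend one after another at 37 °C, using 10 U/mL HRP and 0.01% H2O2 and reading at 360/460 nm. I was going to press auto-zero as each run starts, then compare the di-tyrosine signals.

**Best answer:** Save raw traces, and zero the ECM-only run at its low point, about ten minutes after adding both reagents. This digest loses fluorescence before gaining any back, and loses more with more peroxide. Auto-zero misses that, as does a peroxide-free reference cuvette, so your trace can go negative. The later zero hasn't been proven more accurate, so report the drop too.

Use first readings for silk and the blend. Keeping instrument settings identical, compare the blend with the summed silk and ECM traces, allowing for a shortfall up to that drop.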